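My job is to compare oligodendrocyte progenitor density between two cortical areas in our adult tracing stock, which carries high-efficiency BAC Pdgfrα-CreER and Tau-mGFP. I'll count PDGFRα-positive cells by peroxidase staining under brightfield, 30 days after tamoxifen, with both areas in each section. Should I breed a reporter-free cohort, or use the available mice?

Variation between staining batches won't matter, since the areas share a section. What gives me pause is the genotype, because a driver that is specific with one reporter needn't be with another. This one, the Kang line, behaves with Rosa26-YFP but can give GFP throughout the CNS with Tau-mGFP, even after one dose. For tracing, I'd need the weaker Rivers Pdgfrα-CreERT2, backed up by Kang with EdU.

But stray GFP spoils a count only when GFP is how the cells are recognised. Mine will be recognised by a PDGFRα antibody and a precipitate viewed in transmitted light. The tissue may well be green throughout without changing either number. I'll use the available mice, stain as usual, and compare the two densities within each animal.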